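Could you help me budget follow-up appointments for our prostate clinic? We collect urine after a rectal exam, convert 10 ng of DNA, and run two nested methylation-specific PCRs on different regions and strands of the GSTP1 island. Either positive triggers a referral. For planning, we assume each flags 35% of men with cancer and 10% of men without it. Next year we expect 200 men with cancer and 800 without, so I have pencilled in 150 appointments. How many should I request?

Request about 230 appointments. Even after a rectal exam, your assays sample different scarce molecules and often flag different men. For each group of N men, with individual positive counts a and b, calculate the independent total U = a + b − ab/N. Then forecast M + 0.7(U − M), where M is the larger count. Cancer referrals rise from 70 to about 102, and false referrals from 80 to about 130. The 0.7 allows modest extra overlap but has little evidence behind it, so check paired results from your first patients.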